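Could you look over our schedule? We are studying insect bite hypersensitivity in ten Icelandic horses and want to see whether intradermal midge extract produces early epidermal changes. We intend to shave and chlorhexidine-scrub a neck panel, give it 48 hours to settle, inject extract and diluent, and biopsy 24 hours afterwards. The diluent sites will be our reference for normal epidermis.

I would change the preparation first. Three days after shaving and scrubbing, your diluent sites may look fine yet contain microscopic ulcers and dermatitis that obscure the allergen's epidermal effects. Clip gently instead, and save the razor for the moment before biopsy. This alternative is unproven, so examine a few pilot punches. Handle all injection sites alike, and add one prepared, uninjected site and one untouched site per horse. Credit the extract only with damage beyond the prepared controls. If those are ulcerated, equal scores cannot show that it spares the epidermis.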